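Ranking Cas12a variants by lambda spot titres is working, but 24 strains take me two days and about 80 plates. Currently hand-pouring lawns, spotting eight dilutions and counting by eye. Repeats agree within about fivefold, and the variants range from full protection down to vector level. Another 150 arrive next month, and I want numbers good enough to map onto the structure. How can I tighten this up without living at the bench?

I'd move to a 96-well liquid challenge and keep spot titres for confirmation. Calibrate it now on your existing 24 strains, which already span the range you need.

Grow cultures in deep-well blocks, then dilute to an OD600 of about 0.05 in 150 µl LB with 10 mM magnesium sulfate, 0.2% maltose, antibiotic and any inducer. Pre-induce so Cas12a is present when the phage arrives. Use virulent lambda, because lysogens would look protected. Give each variant a no-phage well and MOIs of about 0.01, 0.3 and 10, then read every 10 minutes for eight hours at 37 °C with shaking.

Score the area under each curve relative to its no-phage well, stopping before resistant cells regrow, and scale it between the wild type and vector controls on that plate. Keep the two MOIs that best separate your 24. At three wells per variant, 150 fit on about six plates per replicate. Run three replicates from separate colonies on different days, shuffling positions and using one aliquoted phage stock. If reader time is short, incubate plates in a shaker and read them at two or three times chosen from the pilot.

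Without a reader, or if the pilot ranks poorly, pour lawns in rectangular plates, spot with a multichannel and count from photographs. Fit all three replicate dilution series on each plate. Much of your fivefold scatter may come from counting only a few plaques, so aim for at least 30 across spots. Pooled selection with amplicon sequencing becomes attractive if the library grows to many hundreds.

For the structure, map three or four activity classes unless the replicates support finer ones. Retest about 20 variants by spot titre, and check the interesting unprotected ones by western blot, since poor folding can masquerade as a functional site. Phage assays can miss weak interference, so before calling a key variant dead, transform pre-induced cells with target, escape-mutant and empty plasmids and look for a target-specific drop. This may not be more sensitive for Cas12a, so include a known weakened variant. If many cluster at full protection, lower induction or use a weaker spacer to spread them out.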